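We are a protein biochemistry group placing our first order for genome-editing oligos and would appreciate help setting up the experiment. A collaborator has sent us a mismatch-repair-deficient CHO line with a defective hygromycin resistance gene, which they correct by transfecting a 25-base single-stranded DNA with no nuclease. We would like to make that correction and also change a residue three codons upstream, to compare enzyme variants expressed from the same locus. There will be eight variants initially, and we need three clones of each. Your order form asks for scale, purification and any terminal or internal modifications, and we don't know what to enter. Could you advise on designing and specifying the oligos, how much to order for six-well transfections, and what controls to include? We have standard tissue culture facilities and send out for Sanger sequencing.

Order one oligo per variant carrying both changes, since separate oligos will rarely edit the same cell. Protect the variant, or it will usually be trimmed off.

1. Extend your collaborator's 25-mer as needed to leave at least four matching bases beyond the variant. Change as few bases as possible.

2. Enter 100 nmol scale, standard desalting, no terminal modifications and an LNA (locked nucleic acid) at the correcting base. On a sense oligo, your variant lies in the 5′ arm, so make the three linkages immediately 3′ of it phosphorothioate (N*N*N*N, starting at the last changed base). This blocks cuts between the edits, which end protection cannot. If theirs is antisense, try the sense version too, as protecting the 3′ arm with an LNA this far out can cut yield.

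3. Start with your collaborator's lipid protocol and about 3 µg per well, in three wells per variant. That uses about 1 nmol, leaving plenty.

4. Include a mock transfection, the original 25-mer as a positive control and wild-type reference, and a correction-only oligo of the new design.

5. Replate after 48 hours and select for 10 to 14 days at a hygromycin dose that kills the mock.

6. Sequence about ten colonies per variant, from separate wells, or 24 if only a third carry both changes. Check the whole coding region in your final three, as these cells mutate readily.

Protection may work differently at your locus, so pilot one variant with and without it, comparing yields of double edits. Confirm that the gene is single-copy.

Variants that inactivate the enzyme won't survive hygromycin, so repeatedly recovering only the correction may reflect lost activity. For those, use targeted integration with a separate selection marker.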